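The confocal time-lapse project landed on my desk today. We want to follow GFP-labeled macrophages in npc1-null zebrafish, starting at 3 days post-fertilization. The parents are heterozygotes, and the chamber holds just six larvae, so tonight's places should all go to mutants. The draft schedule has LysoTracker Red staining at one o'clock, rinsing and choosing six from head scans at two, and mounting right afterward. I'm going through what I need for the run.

Rinsing and choosing share the same slot, which leaves no time for the dye to clear. At two o'clock, siblings will be almost as bright as mutants, and there will be three times as many of them. Sharper optics won't enlarge that small biological difference, and I could spend all night filming normal fish.

Mutants give themselves away by staying stained. I'll keep the hour in 1 µM dye and the three rinses, but the larvae will then sit in dye-free egg water until four, covered and at 28.5°C. A few known wild types will get identical handling.

At four I'll anesthetize them in 0.16 mg/ml tricaine and scan the olfactory placodes, just ahead of the eyes, with laser power and gain fixed. If the wild types have gone dim, I'll mount six incross larvae whose placodes are still intense. If they haven't, I'll refresh the water and push the booking back.

This selection isn't extensively validated, and one mistake in six matters, so I'll recover and genotype every larva after filming.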